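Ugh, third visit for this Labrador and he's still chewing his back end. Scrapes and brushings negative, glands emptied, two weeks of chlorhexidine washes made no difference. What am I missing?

My best bet is flea allergy. Chewing over the rump and tail base is the classic pattern, and these dogs groom away the evidence, so negative brushings don't exclude it. If they only went under the microscope, where traces of flea dirt are easily missed, put half of a fresh brushing on wet blotting paper and look for reddish halos after ten minutes' drying. The washes may also have weakened any spot-on. Whatever the paper shows, I'd give an oral isoxazoline for eight to twelve weeks, which covers most mites too, treat every dog and cat at home with a suitable product, and spray the house and car. A short course of oclacitinib or prednisolone will give relief, but stop it before judging the result.

Check exactly where he chews. If it's around or under the tail, food allergy or atopy moves to the top, especially with ear or paw trouble. If he still itches despite flea control, run a strict eight-week hydrolysed diet, then rechallenge. Relapse on the old food confirms food allergy, while no improvement leaves atopy likeliest.

Do tape cytology now if you haven't, since infection can survive washes, and recheck the sacs, because sacculitis can persist after emptying. Pain, blood or pus would justify flushing and local treatment.

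If the skin looks normal or he targets one spot, think of pain from the hips, lumbosacral spine or tail. Lift the tail, press over the lumbosacral junction and extend the hips. If he resents it, try two weeks of an NSAID, never alongside steroids, and consider radiographs.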